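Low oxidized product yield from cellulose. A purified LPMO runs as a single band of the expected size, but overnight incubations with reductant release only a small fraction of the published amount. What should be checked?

My first suspect is missing copper, since a gel can't distinguish loaded from empty enzyme. Incubate the protein with a two- to threefold molar excess of copper sulfate for 30 minutes, then desalt thoroughly, because free copper consumes reductant and generates damaging peroxide. Keep EDTA out of the buffers.

Next, check the N-terminus. The first residue must be the copper-binding histidine, and a tag remnant or miscleaved signal peptide can abolish activity without shifting the band. Intact mass or peptide mapping will settle it. If it's wrong, change the signal peptide or use a tag that cleaves cleanly.

The third possibility is peroxide supply. Reactions with reductant alone depend on peroxide formed in the tube, so a clean prep can be much slower than a published one containing trace copper. Too much peroxide, however, destroys the enzyme. Match the paper's reductant, pH and substrate, since amorphous cellulose usually yields far more than Avicel. A reasonable starting point is 1 µM enzyme, 2 g/L phosphoric acid swollen cellulose and 1 mM fresh ascorbate at pH 6 to 6.5, shaken with plenty of headspace.

Make sure you're also measuring the same thing as the authors. Much of the oxidation can remain on the solid, so totals measured after cellulase digestion exceed soluble yields. C4-oxidized products also degrade during alkaline anion exchange chromatography.

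To separate these quickly, compare the original and reloaded enzyme at 1, 4 and 24 hours, with a no-enzyme control and ideally a known active LPMO. Improvement after loading points to copper. If progress is slow but steady, try 25 µM peroxide every 30 minutes. If it stops early, split the reaction and add ascorbate, enzyme or both to see which restarts it. Low yields from the reference enzyme too implicate the assay.

If only your protein stays weak despite copper and a correct N-terminus, suspect misfolding and remake it by periplasmic expression or secretion from Pichia.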